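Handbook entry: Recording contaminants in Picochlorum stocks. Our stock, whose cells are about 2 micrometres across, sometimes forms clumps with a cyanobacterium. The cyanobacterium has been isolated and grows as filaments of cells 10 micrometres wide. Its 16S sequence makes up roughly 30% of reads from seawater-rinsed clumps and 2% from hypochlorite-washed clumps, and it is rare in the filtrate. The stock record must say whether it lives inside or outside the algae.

1. Ask whether the bacterium could be inside at all. When it could, loss after bleaching leaves its location unresolved, because bleach might damage internal DNA or remove an internal resident's extracellular stage.
2. Compare the cell sizes. This cyanobacterium is five times wider than the alga, so there can be no internal population to overlook.
3. Record it as external and associated with the clumps, giving both percentages. The ordinary reading of the wash agrees with the dimensions, so no further localization work is needed.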